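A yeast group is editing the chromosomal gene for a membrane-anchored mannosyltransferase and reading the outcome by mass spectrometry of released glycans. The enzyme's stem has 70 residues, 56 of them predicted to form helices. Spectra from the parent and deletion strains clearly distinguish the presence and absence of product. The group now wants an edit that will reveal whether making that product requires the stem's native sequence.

The natural first edit is a 70-residue glycine-serine replacement. But the product peak reflects how much enzyme folds, reaches the Golgi and meets substrate, and each of these can depend on geometry as well as sequence.

With H helical and U nonhelical residues, the stem's maximum reach is about 1.5H + 3.5U ångströms, here 133 Å. A flexible chain of N residues reaches 3.5N, here 245 Å. The edit thus changes two variables, and a smaller peak cannot be assigned to either.

Equating the reaches gives N = (1.5H ÷ 3.5) + U = 38, roughly half the original count. Flexible chains coil, so this is only an unvalidated starting estimate. Since a linker can err in either direction, build strains with 4, 38 and 70 residues, and compare product, activity per enzyme and localization with the parent.

If the sequence were essential, every replacement would fail. If only geometry mattered, some could still fail. The best replacement therefore carries the inference, and one full rescue excludes a sequence requirement under these conditions. Without one, test lengths neighboring the best.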